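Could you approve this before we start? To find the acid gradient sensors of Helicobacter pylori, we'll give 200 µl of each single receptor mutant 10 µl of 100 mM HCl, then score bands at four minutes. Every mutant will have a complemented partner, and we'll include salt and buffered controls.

Most people would worry about stray mutations, but your complemented strains cover that. My concern is judging one missing part by an end result that a stand-in could supply. Bacteria engineered to insert phosphoserine can yield plenty of protein even when insertion fails, because ordinary amino acids slip in instead. A backup receptor could similarly keep your band intact and get a real sensor dismissed.

An absent band can deceive too. That much acid can lower the pH of the whole chamber, probably explaining why a bandless mutant may flee gradients as well as wild type. None of your controls would reveal it.

Replace the bolus with a needle releasing 25–100 mM HCl at around 0.4 picolitres per minute into 270 µl, so background pH holds. Film the first 10–30 seconds, and include combined knockouts to find which receptors must be lost together before escape stops.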